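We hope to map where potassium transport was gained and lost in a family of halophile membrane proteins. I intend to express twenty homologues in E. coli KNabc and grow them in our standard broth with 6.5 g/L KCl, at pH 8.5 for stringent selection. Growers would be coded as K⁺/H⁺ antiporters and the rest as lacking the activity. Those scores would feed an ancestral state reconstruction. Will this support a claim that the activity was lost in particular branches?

No, because pH 8.5 can stop genuine positives, and each would appear on your tree as a loss. Simply dropping to pH 8.0 would create false positives, since your KCl, about 87 mM, lets negatives grow there.

Screen at pH 8.0 with no added KCl or NaCl, using 100 mM HEPES–Tris, 1.0% tryptone and 0.5% yeast extract. Bring precultures to OD600 1.0 at pH 7.0 without added KCl, dilute a hundredfold, and score after 24 hours at 37 °C. First check that vector, UmpAB and the sodium-only Halomonas alkaliphila NhaD all grow at pH 7.0, with UmpAB alone growing at 8.0.

Your tree also needs direct evidence. This separation holds for RDD and UmpAB, which carry sodium too, but could miss homologues that are K⁺-only, low in affinity or poorly expressed. Growers, meanwhile, might be using trace sodium. Enter nongrowers as unknown, confirm hits in everted vesicles with sodium-free KCl, and measure both expression and transport in every branch where you intend to claim a loss.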